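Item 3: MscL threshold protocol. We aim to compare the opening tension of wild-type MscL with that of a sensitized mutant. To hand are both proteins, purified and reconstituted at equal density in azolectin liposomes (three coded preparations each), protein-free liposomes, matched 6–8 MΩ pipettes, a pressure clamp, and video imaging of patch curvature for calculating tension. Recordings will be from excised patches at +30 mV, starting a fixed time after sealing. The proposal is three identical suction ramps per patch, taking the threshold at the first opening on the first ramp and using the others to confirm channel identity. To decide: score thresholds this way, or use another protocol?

A first-opening threshold depends on channel number as well as sensitivity, because a patch with more channels has more chances to open early. Equal reconstitution density and matched pipettes make a large systematic difference in number unlikely. Opening probability also rises steeply with tension, so moderate variation in number moves the threshold only slightly, and three preparations per protein will expose preparation scatter.

Patches can differ in shape, making equal pressures produce unequal tensions. Measuring curvature addresses that directly. Both proteins sit in the same lipid at the same voltage, and the fixed delay after sealing gives them comparable time for creep and relaxation. Resting tension from adhesion to the glass may affect absolute values, but should contribute similarly to both groups.

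Mechanical history could matter more, since repeated suction can draw membrane into the pipette and change subsequent responses. Scoring only the first ramp means that every threshold comes from a patch with no previous test ramp. The later ramps serve only for identification, which a drifting threshold does not undermine.

A sensitized mutant may also open more briefly or favour substates, making its first event harder to see. However, a conductance near 3 nS gives about 90 pA at +30 mV, so even partial openings should stand well above ordinary patch noise. Protein-free liposomes and the repeat ramps help distinguish these events from seal artefacts, while coding keeps expectations from influencing the call.

A midpoint from a full activation curve would depend less on channel number, but wild-type MscL saturates near the tension that ruptures patches. Requiring saturation would lose recordings, preferentially from that group, to solve a problem already reasonably controlled. The proposed measurement supports a fair comparison of first-opening tensions, so score the thresholds as planned.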